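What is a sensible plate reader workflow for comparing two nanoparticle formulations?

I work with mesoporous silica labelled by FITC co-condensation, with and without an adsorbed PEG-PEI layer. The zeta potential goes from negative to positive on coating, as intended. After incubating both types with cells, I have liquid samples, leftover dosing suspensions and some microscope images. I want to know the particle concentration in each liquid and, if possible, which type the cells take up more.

The usual workflow is to read everything in neutral buffer against one curve made from bare particles. Its flaw is the assumption that both types emit equally per unit of silica. PEG-PEI can cut the brightness roughly 5- to 20-fold, and you would underestimate the coated concentration by the same factor.

The positive zeta potential may suggest a higher local pH and brighter fluorescein, but it does not describe conditions around the embedded dye. PEI may trap protons there, although quenching by amines and dye loss remain possible. The size of the drop is not well established either, so begin by measuring yours.

1. Take a bare control through the same incubation and washes as the coated material. Save the supernatants and check them for dye.
2. Read both types at equal silica concentration, using one gain that covers both. Relative brightness is R = (coated − blank)/(bare − blank).
3. Prepare two standard series, one from each dosing suspension, in the same medium as your samples. Include medium blanks.
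4. Add NaOH to a final 1 M in samples, standards and blanks, and rock them overnight. This dissolves the particles and frees the dye into a shared alkaline environment.
5. Read them together at about 490 nm excitation and 520 nm emission.
6. Calculate concentration = (signal − blank)/slope, always with the slope for that formulation.
7. Recalculate R after digestion. If it approaches 1, the dye's surroundings probably caused the dimming. A persistent shortfall suggests lost dye.

Steps 3 and 4 matter most. They give you total dye expressed as particle concentration, so label that has leaked out also contributes.

Your images cannot supply an uptake ratio, even after division by R, because pH inside cells alters brightness again. If the dimmer formulation gives brighter cells, that qualitatively supports greater uptake. Confirm it with a pH-insensitive label or a label-free measurement.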